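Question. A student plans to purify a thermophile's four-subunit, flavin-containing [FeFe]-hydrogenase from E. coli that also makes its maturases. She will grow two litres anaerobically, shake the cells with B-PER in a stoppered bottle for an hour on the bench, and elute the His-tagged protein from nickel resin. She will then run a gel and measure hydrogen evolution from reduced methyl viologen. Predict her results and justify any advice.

Model answer. The plan carries a delicate catalyst through an extraction whose effect on function has not been established. Binding a column and staining on a gel demand much less of a protein than catalysis does, so damage at the start can go unseen until the end.

She should therefore obtain protein bands, but they will say nothing about what the hour in B-PER has cost. For this particular enzyme, that treatment largely abolishes hydrogen evolution, and she might wrongly blame the maturases. Whether detergent, oxidation or cofactor loss is responsible is unknown, and some other hydrogenases tolerate detergent.

She should instead sonicate, below 10 °C, in about 20 mL of buffer containing 1 mM dithiothreitol and 2 mM flavin mononucleotide. This can give over 40 times the hydrogen-oxidising activity. Giving up the stoppered bottle is acceptable, because nitrogen-saturated buffers and argon flushing suffice to recover active enzyme. Since certain other [FeFe]-hydrogenases reportedly decay faster without fresh dithionite, she should also compare buffers with and without it, after checking that her resin tolerates it.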